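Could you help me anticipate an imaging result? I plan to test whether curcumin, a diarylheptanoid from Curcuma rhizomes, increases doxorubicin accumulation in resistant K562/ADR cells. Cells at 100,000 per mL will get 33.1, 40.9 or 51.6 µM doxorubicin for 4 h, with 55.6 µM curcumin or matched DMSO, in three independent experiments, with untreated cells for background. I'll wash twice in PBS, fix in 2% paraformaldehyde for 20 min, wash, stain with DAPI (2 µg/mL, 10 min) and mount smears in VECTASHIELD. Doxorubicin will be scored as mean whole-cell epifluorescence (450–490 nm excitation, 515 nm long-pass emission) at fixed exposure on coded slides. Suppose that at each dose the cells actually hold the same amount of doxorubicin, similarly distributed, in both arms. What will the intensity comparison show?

Let's imagine we finish with brighter co-treated cells and conclude that curcumin increases accumulation, although doxorubicin was equal. The untreated cells looked dark, DMSO was matched and the slides were coded. What could all of those miss? None shows us curcumin on its own.

Curcumin is fluorescent. Its absorption peaks around 420–430 nm and extends into our 450–490 nm excitation band, and its broad green emission passes the 515 nm long-pass filter. We therefore collect its light together with doxorubicin's. DMSO contributes essentially nothing and is in both arms anyway.

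Would enough survive to matter? Curcumin degrades in medium, and some will wash out or bleach. But we start with 55.6 µM of a lipophilic compound that concentrates in membranes, where it is more stable and fluoresces more strongly. PBS washes and paraformaldehyde do not extract it as an organic solvent would. Meanwhile, these cells pump out doxorubicin, and DNA binding quenches much of what remains. So even at these high doxorubicin doses, we should expect an appreciable contribution, though its size needs measuring.

The curcumin arm will most likely look brighter at all three doses, by a roughly similar added amount, falsely suggesting increased accumulation. We should run curcumin-only cells through identical processing and imaging, then switch to roughly 530–550 nm excitation with emission above 590 nm, checking that those cells are dark there. Measuring extracted doxorubicin by HPLC or LC-MS would confirm the comparison.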